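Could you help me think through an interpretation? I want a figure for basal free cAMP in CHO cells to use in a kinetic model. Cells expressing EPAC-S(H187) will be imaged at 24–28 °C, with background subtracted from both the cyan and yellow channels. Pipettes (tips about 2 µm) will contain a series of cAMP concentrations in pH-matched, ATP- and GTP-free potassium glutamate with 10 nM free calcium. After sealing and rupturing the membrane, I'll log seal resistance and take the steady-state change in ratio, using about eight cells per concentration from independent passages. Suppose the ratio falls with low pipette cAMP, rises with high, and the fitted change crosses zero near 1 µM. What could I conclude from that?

We're looking for a null point: if dialysis leaves the ratio unchanged, the sensor sees the same free cAMP as before rupture. That comparison needs no absolute sensor calibration, and bound cAMP mainly slows equilibration.

Could patching itself stimulate synthesis? To move the crossing, it would have to raise cAMP substantially before our baseline reading, or keep producing it against dialysis. Sealing would show up as a step in the ratio, while after rupture we wash out the ATP and GTP that receptor-driven synthesis needs and hold calcium low. A brief burst would be gone by steady state, so this is unlikely to matter.

Could phosphodiesterases hold cytosolic cAMP below the pipette value? That would push our crossing upward, and a twofold error would need hydrolysis to be as fast as exchange. With a 2 µm tip on a small cell, we expect exchange in roughly tens of seconds or less. A modest overestimate is plausible, but an order of magnitude is unlikely with good access.

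So we can conclude that basal free cAMP is about 1 µM in these sensor-expressing CHO cells at 24–28 °C. We can use it in the model as an approximate bulk cytosolic value, bearing in mind that local compartments or cells at 37 °C may differ.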